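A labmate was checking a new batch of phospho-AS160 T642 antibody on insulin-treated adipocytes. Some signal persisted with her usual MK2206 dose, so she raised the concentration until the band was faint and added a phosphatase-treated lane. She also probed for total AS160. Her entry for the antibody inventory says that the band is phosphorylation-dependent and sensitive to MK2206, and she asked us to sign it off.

Her approach is sound. Pushing the dose to fade this band causes trouble when the aim is to block Glut4 translocation, which may already have stopped at a lower dose. Evidence on that varies by laboratory and needs checking locally with a surface assay. Her entry, however, concerns only what the antibody detects, so band intensity is the appropriate measure. Provided that total AS160 is comparable across lanes, the band runs at the expected size and phosphatase removes it, we should approve the entry with the drug concentration recorded.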